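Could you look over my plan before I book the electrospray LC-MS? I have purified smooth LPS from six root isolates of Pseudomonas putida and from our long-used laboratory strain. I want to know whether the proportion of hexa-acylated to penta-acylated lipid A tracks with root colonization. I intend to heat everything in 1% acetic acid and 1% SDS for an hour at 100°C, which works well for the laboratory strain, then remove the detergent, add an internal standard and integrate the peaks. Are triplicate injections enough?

Triplicates will cover injection error, but first find out whether each isolate actually gives up its lipid A. A recipe that suits several members of a species can leave another largely uncleaved. Intact LPS will not show up among your lipid A peaks, and a standard added afterward cannot correct for it. You could obtain very precise ratios for an unrepresentative fraction.

Move the booking back two days and set aside some LPS from every isolate.

Start by digesting a little of each with your present recipe, including the laboratory strain as a positive control. On SDS-PAGE, load the digest, an equal amount of untreated LPS, and untreated LPS diluted tenfold. Silver-stain the gel. Cleavage removes the O-antigen ladder, so a remnant weaker than the diluted lane indicates about 90% release or more. This gel is the most valuable addition to your plan.

Where a ladder survives, repeat with acetic acid and SDS both at 2%, then both at 4% if required. Hold each at 100°C for about four hours, sampling hourly for another gel. Prepare that isolate with the gentlest treatment that clears its ladder. Leave the others on your original recipe, since unnecessary hydrolysis can remove the very acyl chains you are counting.

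For any isolate needing more, digest an independent LPS preparation another way, for example in 1 M acetic acid at 100°C for 1.5 to 4 hours, and check that the profiles agree.

Both acid treatments could do the same harm, so also run the laboratory strain under ordinary and stronger conditions. Watch for lost acyl chains, phosphate (80 Da) and aminoarabinose (131 Da) before relating any ratio to colonization. List each isolate's conditions in your methods.

There is little evidence on how common resistance is. If all six pass the first gel, go straight on.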